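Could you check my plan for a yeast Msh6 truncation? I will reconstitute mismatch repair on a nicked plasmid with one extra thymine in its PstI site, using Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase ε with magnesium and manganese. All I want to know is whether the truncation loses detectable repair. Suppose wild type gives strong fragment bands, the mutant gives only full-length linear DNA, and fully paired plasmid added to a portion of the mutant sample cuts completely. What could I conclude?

You could conclude that the truncation has no detectable repair under these conditions.

This substrate does need care when you are interpreting faint fragments. PstI can nick an unrepaired site carrying an extra thymine, and a nearby nick in the other strand then lets the molecule break. A small fraction of the DNA can therefore look repaired, and a claim of residual activity would need a control lacking only polymerase. In the outcome you describe, however, the mutant has no fragments to explain. An effect that only adds fragments cannot have caused their absence, and the added paired plasmid shows that PstI works in that sample.

Carry out the ordinary assay as follows.

1. Assemble the wild-type and mutant reactions from one master mix, with equal concentrations of the two Msh2-Msh6 complexes, and incubate them together.
2. Stop the reactions and recover the DNA in the same way from each. Set aside a portion of the mutant sample and add the paired plasmid to that portion only.
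3. Digest 100 ng of each DNA with your linearizing enzyme and 2 units of PstI for one hour at 37 °C.
4. Run equal amounts on one gel. Confirm that the mutant lane has a clear full-length band, so that lost DNA cannot account for the missing fragments, and use an exposure that would reveal faint products.
5. Calculate percent cleaved as 100 × fragments / (fragments + full-length linear DNA).

With strong wild-type bands, a working digest and no mutant fragments, you have nothing to subtract and no reason to rebuild the substrate. Report that the truncation abolishes detectable repair in this assay.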